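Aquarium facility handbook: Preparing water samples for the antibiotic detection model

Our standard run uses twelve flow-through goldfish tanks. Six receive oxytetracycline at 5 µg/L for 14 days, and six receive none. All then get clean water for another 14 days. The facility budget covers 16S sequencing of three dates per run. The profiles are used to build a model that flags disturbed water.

These data come from weekly filters of water that is continually replaced, which plausibly carries away both drug and bacteria. The community shift can take two weeks to emerge and fade within one, even while skin stays altered.

1. Freeze every filter, because timing is poorly established and you may need other dates.
2. Sequence day 14 first, since it offers the likeliest contrast. Add day 0, then day 21 for fading or day 7 for onset.
3. Reserve two tanks per group, so that testing stays independent of labelling.
4. For each date, run PERMANOVA on equal-depth Bray–Curtis dissimilarities, permuting training tanks. Same-day controls account for drift.
5. Label treated water disturbed only where treated-to-control distances clearly exceed control-to-control and baseline distances. This matters most, because labelling by dosing history could leave half your positives resembling controls.
6. Label controls and baselines undisturbed, and control-like washout water "no detectable disturbance". Omit doubtful sets, which blur the classes, and log exposure separately.
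7. Confirm that reserved treated tanks score higher during dosing and lower afterwards, showing that the model tracks disturbance.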